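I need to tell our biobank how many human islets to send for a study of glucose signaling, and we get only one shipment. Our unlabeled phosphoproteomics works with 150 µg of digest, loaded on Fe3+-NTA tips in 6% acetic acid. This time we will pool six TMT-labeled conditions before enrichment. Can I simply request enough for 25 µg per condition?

Hold the order, because that calculation assumes labeling leaves recovery unchanged. Your present buffer can send TMT phosphopeptides to waste. Replace it with 0.5% acetic acid in plain water (pH about 3) for both tip and sample.

No general yield figure can be trusted here. Using expendable labeled digest, add TMT-labeled phosphopeptide standards either before or after enrichment, and divide the former signal by the latter. Repeat with unlabeled material under your old conditions. Then request enough islets for 150 µg × (unlabeled recovery ÷ labeled recovery), shared among six conditions.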